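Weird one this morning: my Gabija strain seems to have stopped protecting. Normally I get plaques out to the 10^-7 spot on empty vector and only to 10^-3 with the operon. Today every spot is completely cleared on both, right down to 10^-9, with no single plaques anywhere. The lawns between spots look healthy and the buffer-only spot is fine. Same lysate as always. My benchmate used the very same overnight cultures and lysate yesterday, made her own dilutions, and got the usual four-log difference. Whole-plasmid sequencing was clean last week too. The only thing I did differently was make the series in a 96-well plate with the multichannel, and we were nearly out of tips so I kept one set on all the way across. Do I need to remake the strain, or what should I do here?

Don't remake the strain. This is almost certainly phage carryover from keeping the same tips on. Concentrated lysate clings to the inside and outside of the tips and sheds into each later well, so the series stops falling tenfold and your "10^-9" holds far more phage than it should.

The empty vector gives it away. Losing Gabija couldn't make the control clear at dilutions where it normally has no plaques at all. With enough phage in every spot, the defence is simply overwhelmed, and your benchmate's result shows that the cultures and lysate were fine yesterday.

For the repeat:

- Use fresh overnights, fresh buffer and a new plate, and discard today's dilutions.
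- Transfer 20 µL into 180 µL, mix about ten times, and change tips before drawing from that well for the next transfer. Touch only just below the surface and avoid splashing.
- If tips are still short, make one series with a single-channel pipette and use it for both strains. That takes only nine tips.
- Save tips at the spotting stage, where one per lawn is fine if you go from most dilute to most concentrated.
- Include a buffer-only well in the dilution plate, and spot your benchmate's series alongside if she still has it.

You should see single plaques around 10^-7 on empty vector and your four-log difference again.

If everything still clears, the next suspect is phage in the plate, reservoir or multichannel. Your clean buffer spot argues against that, but only for whatever that buffer actually touched. Run a mock series with no lysate through the same equipment, and if it gives plaques, clean the pipette, replace the plastics and use filter tips.

Only if the control titrates normally and the Gabija strain plaques just as far would I suspect the strain. Even then, restreak from the glycerol stock on selection and test a few colonies before retransforming.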